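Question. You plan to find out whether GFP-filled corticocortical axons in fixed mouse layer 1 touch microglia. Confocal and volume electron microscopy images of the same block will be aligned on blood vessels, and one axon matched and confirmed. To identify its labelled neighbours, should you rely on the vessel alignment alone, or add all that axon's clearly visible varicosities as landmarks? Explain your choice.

Model answer. The varicosities are picked by outline, which lumps together objects of different origins. That matters when the outline is taken to prove identity. In a bouton count, non-synaptic swellings can be included and synapses between swellings missed, to a degree that varies between laboratories and needs checking for each pathway.

Here, however, a swelling only marks a position. Some may well lack synapses, but a bulge around a mitochondrion occupies the same place on the axon in both images, just as a bouton does. Contact with microglia will be read from the membranes, and no synapse number enters the answer.

Take the second course. Use the varicosities whatever they contain, refine the local alignment with them, and trace the neighbouring axons from their predicted positions.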